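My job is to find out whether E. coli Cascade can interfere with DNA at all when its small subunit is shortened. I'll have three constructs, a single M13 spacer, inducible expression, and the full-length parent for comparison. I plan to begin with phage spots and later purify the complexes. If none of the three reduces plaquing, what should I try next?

Before redesigning anything, I should ask how much activity it takes to move this readout. A method adopted because it displays a large response can leave a small one buried in background. I remember an antibody that identifies a receptor variant on donors' immune cells but barely stains some engineered cells with the very same variant, probably because the receptor is sparse on them.

A shortened Cascade could be similarly present and functional, yet unseen, and I would abandon a working construct. Plaque assays can miss weak interference completely, probably because the phage gets repeated chances to spread. Transformation can catch it, despite giving a much smaller effect with the parent, though this rests on few examples.

So transformation comes next. I'll induce cas genes and guide, then make three independent competent batches of each strain, including parent and no-spacer controls. Separate aliquots will get about 10 ng of target, seed-mismatched escape or empty plasmid. The parent should give about 100-fold fewer target colonies, and escape should match empty throughout. Even a small target-specific reduction will count, provided it reproducibly exceeds the no-spacer baseline.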